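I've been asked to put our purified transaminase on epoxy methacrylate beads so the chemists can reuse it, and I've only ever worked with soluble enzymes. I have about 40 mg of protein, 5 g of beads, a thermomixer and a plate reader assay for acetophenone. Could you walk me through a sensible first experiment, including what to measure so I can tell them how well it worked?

Start with a small loading trial, tracking both protein and activity. Offering 10, 25 and 50 mg protein per gram to 100 mg portions of beads, in duplicate, uses 17 mg.

Exchange the enzyme into 100 mM potassium phosphate, pH 8, with 0.1 mM PLP. Avoid Tris, imidazole, ammonium salts and thiols, which react with epoxides. Wash the beads, add enzyme in 1 mL at a final 0.5 M phosphate to encourage binding, and mix just enough to suspend them for 20 to 24 hours at 25 °C under foil. Include an enzyme tube without beads, and buffer shaken with beads as your Bradford protein blank.

Collect the supernatant, then wash twice with dilute buffer and once with 0.5 M NaCl, keeping everything. Block leftover epoxides overnight with 2 M glycine, pH 8.5, plus PLP, assaying before and after. Rinse and store wet at 4 °C with PLP.

For the assay, shake 5 to 10 mg of drained beads in your usual reaction mixture and read timed, bead-free samples in a UV-transparent plate. Keep conversion below about 10%, increasing the volume if needed. Check acetophenone recovery with blank beads, because the resin can adsorb it.

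Give the chemists these numbers:

- Protein loading is the protein offered minus that in the supernatant and washes, per gram. Check for precipitate, which would count as bound.
- Immobilization yield is the percentage of offered protein bound. Activity lost from solution can overstate it, because shaking with beads may inactivate unbound enzyme even when the control stays active. A drop in the supernatant's U per mg reveals this.
- Bead activity is measured directly, in U per gram wet weight.
- Effectiveness is the beads' U per mg of bound protein divided by the starting enzyme's U per mg.
- Activity recovery is total bead activity divided by activity offered, and 20 to 50% is respectable.
- Reusability is the activity remaining over five to ten cycles of their reaction.

Also remove the beads midway through one reaction, since continued conversion reveals leaching.

Scale up the highest loading that retains good recovery. If binding is poor, try 1 M phosphate, provided the enzyme stays soluble. If it binds but loses activity, try glutaraldehyde-activated amino beads, or a metal affinity carrier if it has a His tag.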